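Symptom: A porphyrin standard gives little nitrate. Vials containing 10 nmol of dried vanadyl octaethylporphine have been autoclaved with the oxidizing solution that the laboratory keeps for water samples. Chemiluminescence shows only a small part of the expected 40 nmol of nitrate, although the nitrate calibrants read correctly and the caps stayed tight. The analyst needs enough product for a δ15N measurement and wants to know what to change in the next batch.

Check the hydroxide concentration of the oxidant first. If it is weakly basic, replace it with 1.35 g of recrystallized potassium persulfate and 2.0 g of sodium hydroxide per 100 mL, giving 0.05 M and 0.5 M. Add about 1 mL to each dry aliquot, cap tightly, and autoclave, starting with 55 minutes at 120°C. Expect nearly all 40 nmol without ultraviolet pretreatment.

Because the pigment does not dissolve in water, it is natural to blame solubility and either irradiate it or load more. Neither should be necessary for this compound, and irradiation adds nitrogen from the solvent. The likelier fault is that decomposing 0.05 M persulfate uses up about 0.1 M hydroxide, leaving a mild recipe little reserve. That explanation remains unproven.

Confirm the repair by subtracting the procedural blank from the measured nitrate and dividing by 40 nmol. Support for skipping irradiation is limited to pure standards, so continue irradiating natural extracts and other metal complexes until treated and untreated splits agree in yield and δ15N.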